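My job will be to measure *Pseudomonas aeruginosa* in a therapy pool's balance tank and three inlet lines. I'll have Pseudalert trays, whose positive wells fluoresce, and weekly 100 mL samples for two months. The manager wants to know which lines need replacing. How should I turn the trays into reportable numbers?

Fluorescence would be my only evidence of identity, and a label is only known to be exclusive among the populations tested. CD4 separates helper T cells from B cells in mice, yet many rat spleen B cells carry it. If some other resident of one line makes wells glow, I'd overcount there and condemn the wrong pipe.

That's only a suspicion for this pool. With the similar Legiolert test, though, false positives can keep saturating one outlet's trays while the tank's positives are real. Checking my tank alone won't do.

Before discarding or reporting any tray, I'll sample random positive wells of both sizes under BSL-2 containment for species-specific PCR. If any fail, I'll test the remainder and calculate the concentration from confirmed wells only.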